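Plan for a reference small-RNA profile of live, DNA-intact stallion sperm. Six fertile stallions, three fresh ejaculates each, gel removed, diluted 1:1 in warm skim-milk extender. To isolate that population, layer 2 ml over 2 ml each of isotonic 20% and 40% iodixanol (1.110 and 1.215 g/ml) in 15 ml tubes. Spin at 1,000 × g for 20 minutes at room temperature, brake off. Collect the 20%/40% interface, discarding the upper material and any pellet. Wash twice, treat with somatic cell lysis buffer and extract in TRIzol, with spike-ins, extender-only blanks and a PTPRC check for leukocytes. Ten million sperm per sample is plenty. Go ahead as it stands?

Looking over this again, I'm fairly comfortable about foreign RNA. Milk carries plenty of small RNAs, but I wash twice and have extender blanks to identify them. Leukocytes hold far more RNA than sperm do, but the lysis step and PTPRC check address that. Yield is no obstacle either, since a millilitre of stallion semen usually contains many times the ten million cells I need.

What have I actually done to make these sperm live and DNA-intact, though? I collect whatever passes through 1.110 g/ml and stops on 1.215. That is a very wide window. In isotonic iodixanol, I expect hydrated sperm to be denser than the upper layer and mostly lighter than the lower one, so the 40% acts largely as a cushion. Twenty minutes at 1,000 × g through such a short column should bring slow and fast cells to the same place. Light debris stays above, and some unusually dense dead cells may pellet, but many damaged sperm should join the good ones. A DNA break by itself does nothing to buoyancy.

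I could therefore get a beautiful band and excellent recovery with hardly any selection. Would that matter in fertile stallions? Their fresh ejaculates still contain a sizeable minority of dead or defective sperm, and the library samples RNA molecules rather than cells. Immature sperm with retained cytoplasm could contribute more than their share. Detergent may reduce that contribution, but won't remove those cells, and neither spike-ins nor PTPRC would tell me they were there.

So I won't go ahead with this gradient. I'm reasonably sure it selects too weakly for the label I want, although I can't say how far the profile would shift. I'll use a single layer of silane-coated silica colloid formulated for stallions, spin at about 300 × g for twenty minutes and take the pellet. Before lysis, I'll measure membrane integrity and DNA fragmentation against the starting semen, and describe the reference by the enrichment actually achieved.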